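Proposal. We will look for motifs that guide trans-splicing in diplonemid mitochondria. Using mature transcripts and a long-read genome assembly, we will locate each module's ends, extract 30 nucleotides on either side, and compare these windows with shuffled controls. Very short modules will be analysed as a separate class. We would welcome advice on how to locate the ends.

Review. Every window depends on tracing a finished molecule back to its starting form. When a method recognises only the starting form, whatever the cell has modified drops out of the account. Plant physiologists meet this when cells attach sugars to a phenolic compound: an assay for the original misses the stored pool, and can even make export look like import.

For you, the narrow assay would be a standard aligner, and the overlooked pool would be modified RNA. Matches would stop too soon, centring some windows inside modules and filling your short class with pieces that are never separately spliced. A real motif could be blurred away.

The particular difficulty in diplonemids is that A-to-I and C-to-U edits cluster, often near the very junctions you want. Please treat standard matches as starting points. Wherever transcript is left between two of them, extract both adjoining genomic flanks, recode G as A and T as C in DNA and cDNA, and extend without gaps. Restore the bases and confirm that the differences run in the editing direction. Centre your windows on the revised ends, flagging any boundary where a base could belong to either neighbour.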